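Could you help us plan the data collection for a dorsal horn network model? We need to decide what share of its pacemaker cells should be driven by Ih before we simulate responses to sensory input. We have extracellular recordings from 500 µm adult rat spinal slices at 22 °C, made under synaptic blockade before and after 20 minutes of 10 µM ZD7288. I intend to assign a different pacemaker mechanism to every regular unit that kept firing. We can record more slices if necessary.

Collect longer applications before setting that share. In tissue like yours, ZD7288 may need 70–90 minutes to eliminate nearly all Ih. Your surviving units could include incompletely blocked cells, leaving the model with too few Ih-driven pacemakers. There is no established correction factor for short exposures.

First, establish the timing on your rig, since the evidence behind that range is limited. Clamp several neurons at the same depth, temperature and perfusion rate. Step from −60 to −130 mV for 1.5 seconds, track steady-state minus instantaneous current, and find where 1 − I(t)/I(baseline) stops rising near full block.

Unless that indicates otherwise, record ten minutes of baseline, 30 minutes in synaptic blockers, and 90 more with ZD7288 added. Divide the rate in the final five minutes by that in the five preceding ZD7288.

Among regular units, whose interval coefficient of variation is below 0.5, use the fraction with ratios of 0.2 or less. Check waveforms and time-matched vehicle recordings, then vary that fraction in your simulations, because off-target effects may contribute to silencing.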